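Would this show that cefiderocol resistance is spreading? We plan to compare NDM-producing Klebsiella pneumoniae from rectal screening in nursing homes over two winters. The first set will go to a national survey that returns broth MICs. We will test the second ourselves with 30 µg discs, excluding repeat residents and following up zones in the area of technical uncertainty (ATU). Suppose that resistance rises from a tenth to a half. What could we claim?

Best answer: Very little yet, because the measuring method changes along with the year. Two methods that agree on extreme samples can part company on those near a cutoff, and the disagreement needn't stay within the interval designated for rechecking. A change of method then looks like a change in the population.

Your second winter gets the method that can overcall resistance in these organisms. Cefiderocol zones below the ATU often belong to isolates that are susceptible in broth. This probably reflects MICs near the breakpoint, along with differences in discs and in the agar's available iron. A rise as large as you describe could appear with no biological change, and prompt an investigation of homes where nothing new has happened. It could also conceal a smaller, real rise.

Resolving the ATU alone won't make the winters comparable. Keep the second set of isolates, and confirm every resistant or uncertain disc result by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Better still, test the whole set that way, and check that the survey uses the same medium. Apply one breakpoint to both years, resistant above 2 mg/L unless your current table differs. Only an increase that survives this retesting is a reason to investigate spread.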